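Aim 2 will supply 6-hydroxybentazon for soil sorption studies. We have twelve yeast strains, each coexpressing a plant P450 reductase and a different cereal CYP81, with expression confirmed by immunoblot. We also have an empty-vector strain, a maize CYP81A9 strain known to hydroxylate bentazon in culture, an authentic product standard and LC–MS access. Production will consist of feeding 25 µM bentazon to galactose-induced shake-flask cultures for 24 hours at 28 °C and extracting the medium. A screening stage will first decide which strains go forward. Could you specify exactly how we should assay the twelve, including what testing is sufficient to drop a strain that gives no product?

The screen has to identify strains that deliver product into the medium under the production conditions. That is narrower than establishing which enzymes can hydroxylate bentazon, and it determines how much a negative needs to prove. With only twelve candidates, the production procedure itself is a manageable assay.

The strongest objection is that intact yeast can hide an active P450 through poor substrate uptake or product retention. However, CYP81A9 already works in culture, so bentazon can reach the enzyme, and running that strain alongside will test recovery from the medium. An individual candidate might still fold badly, lack heme or couple poorly to the reductase despite a positive immunoblot. Those defects would equally spoil production. Recovering activity in microsomes would therefore not change the decision, and neither would finding it at another substrate concentration or incubation time.

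Analytical errors matter more, but the available materials cover them. The authentic standard establishes retention time and fragmentation, distinguishing the desired product from isomeric 8-hydroxybentazon. Preparing calibrants in spent empty-vector medium and extracting them like samples accounts for losses and ion suppression. The empty-vector culture also reveals any host conversion. A quantification limit of 0.25 µM corresponds to 1% conversion, below which a strain has little preparative value, and independent cultures protect against a single failed induction.

Assay three independent galactose-induced flasks per strain with 25 µM bentazon for 24 hours at 28 °C, alongside CYP81A9 and empty vector. Quantify extracted medium by LC–MS against the standard, down to 0.25 µM, and advance the best producers. Provided both controls behave, drop any strain negative in all three flasks without further testing. I am confident this suffices for Aim 2.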